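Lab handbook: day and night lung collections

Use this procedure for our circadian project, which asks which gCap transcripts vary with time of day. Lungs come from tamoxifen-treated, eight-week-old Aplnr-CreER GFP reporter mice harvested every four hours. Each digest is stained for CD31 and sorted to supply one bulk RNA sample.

1. Record CD31⁺ GFP⁺ collections as "gCap-enriched," because veins and arteries, even large ones, hold roughly 4% of labeled cells. Sections may miss the tiniest vessels, and sort purity is unmeasured.
2. Never certify purity with Gpihbp1, because labeled venules also make it.
3. Before assigning rhythms to gCap cells, pilot CD157⁻ Kit-high gating, because carried-over cells could supply the signal.
4. Accept that gate only if Slc6a2, Amigo2 and Gja5 decline against the same digest's parent population, because these antibodies still need independent validation.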